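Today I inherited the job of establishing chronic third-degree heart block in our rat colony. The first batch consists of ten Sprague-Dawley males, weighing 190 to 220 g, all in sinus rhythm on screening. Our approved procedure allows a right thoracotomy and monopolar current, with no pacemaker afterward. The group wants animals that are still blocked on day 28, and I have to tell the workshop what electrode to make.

I will request 0.8 mm wire with a polished, domed end. A needle would adhere during the burn and could open a lethal tear as I pulled back, while a 2 mm dome would probably catch the aorta and kill the rat. No puncture is necessary. The dome should just sit on the myocardium separating the aorta from the fat pad at its root, without aortic contact, for 5 seconds of coagulation at 20 W. Other groups' outcomes are inconsistent, so I will check how many of my ten reach day 28 alive and blocked.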